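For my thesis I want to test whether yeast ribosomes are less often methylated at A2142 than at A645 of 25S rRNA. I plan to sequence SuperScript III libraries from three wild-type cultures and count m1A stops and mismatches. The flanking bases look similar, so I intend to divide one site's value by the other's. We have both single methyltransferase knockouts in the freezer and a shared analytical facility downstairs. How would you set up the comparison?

Measure each site independently by LC-MS before you claim a difference in methylation. With SuperScript III, the signal at 645 roughly matches its occupancy, the fraction of molecules methylated, whereas 2142 gives a much weaker signal at the same occupancy. Your division would appear to support your hypothesis even with no real difference. Similar flanks do not appear to prevent this, and extra cultures or reads would only make the misleading ratio more precise.

Start by growing both knockouts and purifying their 25S rRNA. The RNA must be digested to nucleosides for LC-MS, so wild-type material would merge the two sites into one measurement. Each site has its own enzyme, which means that the rrp8 deletion retains only 2142 and the bmt2 deletion retains only 645. Purification keeps out m1A from other RNAs, such as tRNA.

Next, split each preparation in two, so that both measurements describe the same material. Digest one portion, have the facility quantify m1A against an isotope-labelled standard, and express the amount per 25S molecule. That is the occupancy of the remaining site.

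Sequence the other portion as planned. At the remaining site, calculate signal = (stopped reads + mismatched reads) / (stopped reads + all reads passing through).

Finally, set signal at 2142 divided by signal at 645 beside the corresponding occupancy ratio. If they differ by more than measurement error, the sites are detected unequally. Don't turn that gap into a correction factor for your wild-type cultures, because it isn't established that detection at a native site holds constant between samples.

In the thesis, present the wild-type sequencing values as plausible lower bounds, describe 2142 as weaker in signal if it is, and base your discussion of relative methylation on the LC-MS.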